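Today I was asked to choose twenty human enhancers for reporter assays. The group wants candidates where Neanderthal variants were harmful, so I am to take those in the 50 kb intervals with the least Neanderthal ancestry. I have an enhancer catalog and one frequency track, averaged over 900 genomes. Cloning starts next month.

My shortlist depends on those dips being real. Callers agree weakly at 50 kb, and high recombination shortens tracts until they are missed in everyone, so I could be ranking detectability. I will get several callers' maps, using mean posteriors and different thresholds, put them on one grid, and correlate their maximal overlap Haar wavelet coefficients at each scale. I will rank depletion only at scales where they agree, probably several megabases and up, remembering that they may share biases. Within those regions, I will choose enhancers on independent functional evidence.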